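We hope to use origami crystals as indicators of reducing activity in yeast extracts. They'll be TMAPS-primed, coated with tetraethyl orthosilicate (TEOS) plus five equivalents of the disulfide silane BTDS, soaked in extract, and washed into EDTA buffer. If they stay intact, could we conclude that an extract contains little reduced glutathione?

Your sensor's responsive ingredient has to compete with an inert one during growth. An inert material that solidifies faster can provide all the support needed, leaving the response invisible.

TEOS probably does this before much BTDS is incorporated, so even a glutathione-rich extract could read as negative. Laboratories differ on whether it happens, so try your crystals against a known standard.

A fivefold excess of BTDS may not stop TEOS from controlling the coat. Drop TEOS altogether and feed the slower silane heavily: about 1.9 µL of undiluted BTDS per 40 µL of primed crystals at 30 nM monomers. Warm from 4°C to room temperature over eight hours and shake overnight. Before interpreting any extract, confirm that the crystals survive EDTA unreduced, but disassemble in it after three hours in fresh 10 mM glutathione.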